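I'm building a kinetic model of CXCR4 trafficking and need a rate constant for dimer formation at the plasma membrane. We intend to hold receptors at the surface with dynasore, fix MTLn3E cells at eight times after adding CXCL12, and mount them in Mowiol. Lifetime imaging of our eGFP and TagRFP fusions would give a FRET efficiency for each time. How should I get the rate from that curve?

Change how you hold the receptors at the surface before you fit anything. Dynasore-treated cells prepared this way carry extra green and red fluorescence, most likely from retained drug. Their apparent donor lifetime is about a third of the usual value, which converts to an efficiency near two thirds. The ligand response you want is only about a tenth. A constant offset in the model won't reliably absorb the error, since it depends on each cell's brightness.

Use dominant-negative dynamin, and verify that the receptors stay at the surface. Should you need an acute chemical block, first put the candidate and its vehicle on wells with no cells, untransfected cells and donor-only cells. Read lifetimes and raw green and red intensities before fixing, then again after the complete mounting protocol. Accept it only with no added light and no loss of donor lifetime.

At each time, compute E = 1 − τDA/τD from the lifetimes with and without acceptor in the same row. Fit your rate to the rise in E from that dynasore-free time course.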